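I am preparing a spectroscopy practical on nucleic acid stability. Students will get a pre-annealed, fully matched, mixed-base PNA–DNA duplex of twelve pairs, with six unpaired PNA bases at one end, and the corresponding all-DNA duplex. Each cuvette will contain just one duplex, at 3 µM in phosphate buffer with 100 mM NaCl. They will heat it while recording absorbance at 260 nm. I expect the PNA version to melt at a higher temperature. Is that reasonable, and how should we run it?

Most people would record two ordinary melting curves and expect the PNA–DNA duplex to melt higher, and that is right here. PNA's uncharged backbone avoids the repulsion between two DNA strands, so a matched, mixed-base hybrid is usually more stable at this salt concentration.

The six unpaired bases would deserve attention if another DNA strand had to bind them and displace the partner quickly. At 37°C, that reaction can be well short of full speed with six bases, and ten would be the starting design. Your cuvettes contain no invading strand, however, and you are measuring stability, so displacement rates have no bearing on the comparison.

Blank against buffer, cap the cuvettes, and heat from about 15 to 90°C at 0.5°C per minute. Record cooling as well, to check that the curves coincide. Fit the lower and upper baselines, convert absorbance to fraction paired, and take the melting temperature where that fraction is one half. Keep both duplexes as designed, and have the students compare their midpoints at the same concentration and salt.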